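An immunologist who injects clodronate liposomes into a mouse's abdomen naturally assumes that they kill the macrophages there and no others. But they drain into the blood, and even a small dose removes most liver macrophages. Whatever happens to the mouse may then be blamed on the wrong population.

Now take DNA replication. Microscopists add mirin to stop a nuclease from chewing up reversed forks, and count the extra forks as ones that would have been destroyed. But mirin also affects a competing restart pathway, and may cause more forks to reverse. In both fields, the tool does more than the interpretation allows for.

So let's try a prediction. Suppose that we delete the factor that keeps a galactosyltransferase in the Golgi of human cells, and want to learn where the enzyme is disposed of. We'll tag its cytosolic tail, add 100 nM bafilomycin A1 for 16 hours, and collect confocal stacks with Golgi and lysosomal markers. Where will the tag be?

Once again we're expecting a widely acting treatment to do one thing, and its other effects will be folded into our answer. Like the liposomes, bafilomycin acts at a second site, because its proton pump also acidifies the Golgi. And as mirin may do, it changes the supply of what we're counting. The direction is something you have to know: here supply can fall, apparently because Golgi exit is blocked. Cell lines vary, but most of the tag may sit in the Golgi, tempting you to acquit the lysosome.

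Where the drug leaves a protein need not be where the cell normally degrades it. So leave out bafilomycin, isolate wild-type and mutant lysosomes, and blot them. Expose for a long time and keep the low-molecular-weight region, because fragments can show there when staining shows nothing. And run everything twice, once untreated and once after 24 hours of E64d, leupeptin and pepstatin A, since working lysosomes may digest the enzyme too quickly for you to catch it.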